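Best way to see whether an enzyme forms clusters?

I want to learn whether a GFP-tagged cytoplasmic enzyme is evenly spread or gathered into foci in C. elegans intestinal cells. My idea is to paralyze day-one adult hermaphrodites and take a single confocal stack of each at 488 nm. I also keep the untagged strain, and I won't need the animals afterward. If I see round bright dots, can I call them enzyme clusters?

What stands out is that you are seeking dots in the intestine, which is full of granules that glow at 488 nm without GFP. In day-one adult hermaphrodites, a brief dip in 95°C water removes most of that glow. However, several cytoplasmic reporters in these worms dim or lose their pattern when heated, and a disorganized reporter can still be bright. If yours behaves that way, you could mistake damage for clustering.

Make four groups of about five worms: tagged live, tagged fixed, untagged live and untagged fixed. Fix without levamisole in a 1.7 ml tube. The recipe isn't optimized, so begin with about 1 ml of preheated water, try times from a few seconds to a minute, and cool promptly. Immobilize the live groups in 3 mM levamisole, then image everyone that day with identical acquisition and display settings.

The untagged pair shows how much background disappears. In the tagged pair, compare the cytoplasm away from granules. Expect heat to round the lumen. If fixation rearranges or erases your signal, image live and try separating the signals optically. If background drops and the enzyme keeps its brightness and distribution, score clusters in fixed worms.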